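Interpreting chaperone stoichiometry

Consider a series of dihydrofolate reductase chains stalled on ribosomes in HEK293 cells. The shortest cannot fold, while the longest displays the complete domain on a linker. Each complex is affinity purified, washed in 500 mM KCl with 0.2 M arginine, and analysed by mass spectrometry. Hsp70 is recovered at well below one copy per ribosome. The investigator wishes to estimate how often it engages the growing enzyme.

The customary reading treats the surviving Hsp70 as a lower bound, which assumes that washing only removes binding. Washing can also create it. High salt can detach the 40S subunit, uncovering segments of bridge proteins such as eL24 that Hsp70 may grip. The entire signal could then be unrelated to the enzyme.

First identify the particle. Calculate occupancy as a protein's iBAQ intensity divided by the mean iBAQ of the 60S proteins. Expect about one for the chain. Scarce 40S proteins and the presence of eIF6 signal an uncovered interface. Next, plot Hsp70 and eIF6 against chain length.

Then locate the chaperone by crosslinking mass spectrometry (1 mM DSBU, one hour, 25 °C, in arginine-free HEPES with magnesium and 100 mM KCl). Include the chain, all ribosomal proteins and associated factors in the search. Links from Hsp70's substrate-binding domain and lid suggest what it holds. Links between the chain and uL29 establish that the chain is detectable.

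Length-dependent occupancy with chain contacts supports engagement, whereas constant occupancy with exclusively ribosomal contacts indicates probable background. The proposed mechanism rests on narrow evidence, and missing links cannot exclude binding. Testing engagement in cells requires gentler isolation or in-cell measurements.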